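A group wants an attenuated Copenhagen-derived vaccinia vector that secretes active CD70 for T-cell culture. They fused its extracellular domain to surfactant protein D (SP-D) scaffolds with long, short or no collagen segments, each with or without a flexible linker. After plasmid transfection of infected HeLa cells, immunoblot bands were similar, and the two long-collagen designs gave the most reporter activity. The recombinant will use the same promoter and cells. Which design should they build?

Make at least two viruses, the screen winner and the best collagen-free design, and let their output decide.

To see why, write supernatant activity as A ≈ Y × P, with Y the secreted concentration and P the activity per unit protein. For winner w and collagen-free design f:

Aw/Af ≈ (Yw/Yf) × (Pw/Pf).

Similar bands mean Yw/Yf was near one, so the screen mainly ranked P. Genomic expression can lower Y for collagen-containing fusions even when cassette and cells are unchanged. The order flips once Yf/Yw exceeds Pw/Pf, allowing a less potent collagen-free fusion with a linker to win clearly. Testing at equal concentrations only remeasures P, and the other long-collagen design shares the winner's risk.

Hence A must be measured again. Infect HeLa cells side by side with sequenced, titred recombinants, using equal multiplicities and harvest times. Score A as the dilution factor reaching one unsaturated reporter value, and assess Y by reducing immunoblot. Keep the virus with reproducibly greater A and replication matching empty vector.

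The mechanism is unknown and the evidence covers a single partner, so reversal with CD70 remains a possibility to test.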